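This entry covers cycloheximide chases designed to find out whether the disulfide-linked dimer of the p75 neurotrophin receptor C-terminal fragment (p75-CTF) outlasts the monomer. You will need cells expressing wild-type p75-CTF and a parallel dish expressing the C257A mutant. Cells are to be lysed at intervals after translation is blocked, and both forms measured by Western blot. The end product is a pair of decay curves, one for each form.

Settle the sample buffer before committing the time course. Omitting reductant is the obvious way to protect the dimer, but p75-CTF in lysates can then run as a heavy smear with little monomer, and a faint band could be mistaken for a depleted pool. Including 1% β-mercaptoethanol appears to clear the smear while retaining dimer.

1. Collect spare time-zero lysate and blot some without reductant. If it runs cleanly, keep that buffer, since there is nothing to correct.
2. If it smears, prepare equal aliquots of one dimer-containing lysate at 0% and 1% final β-mercaptoethanol. Heat them identically, so that only the reductant differs.
3. Run both on one gel, with the lanes spaced apart, because reductant diffuses.
4. Accept 1% if the smear lessens and the dimer near 50 kDa is no weaker. This check matters because the Cys257 disulfide can be reduced.
5. Prepare every time point with the chosen buffer and the same heating. Otherwise, a difference in preparation could pass for turnover.
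6. Include C257A, which lacks the dimer band, to confirm the band's identity. Use 5% β-mercaptoethanol for separate reduced aliquots if you also want total fragment.
7. Plot each band against its own time-zero signal, and record the final reductant concentration. The curves are relative, because passing step 4 does not show that every dimer survived.

Why does the fragment smear? One possibility is that unreduced p75-CTF is caught in large aggregates that deplete the monomer band. A stronger monomer band at 1% would not prove this, since it could also come from broken dimers or broken links to other proteins. You do not need the explanation to choose a buffer. If the paired lanes show less smear and an undiminished dimer, run the whole chase at 1%.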